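A virologist using a mutation that stops Rev proteins from assembling together would expect any failure of RNA export to reflect lost assembly. In the equine virus protein, however, the usual mutation also misplaces Rev within the cell. A different mutant, correctly located in the nucleus, still exports short RNAs.

Cell biologists meet a similar difficulty on clipping the final residue from a binding site for 14-3-3 proteins. The interaction appears destroyed, but two moderate defects are compounding: the site binds less tightly, and less of it receives the phosphate needed for binding.

In each, a side effect magnifies the apparent need for the thing removed. Testing that side effect separately, or choosing another mutant, exposes it.

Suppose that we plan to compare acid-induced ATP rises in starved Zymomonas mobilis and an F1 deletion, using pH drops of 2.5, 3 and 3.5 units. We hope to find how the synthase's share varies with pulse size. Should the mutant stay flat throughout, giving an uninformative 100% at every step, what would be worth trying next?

More pulse sizes would only question the same mutant again. Like Rev failing on every transcript, a strain that never responds may have a general defect. The counterpart of nuclear location or phosphorylation is substrate-level ATP production, and if that is impaired, the 100% may be an overestimate.

The starved F1 deletion is indeed impaired in this way. The FO deletion, which lacks the proton channel, remains metabolically competent and shows a reduced but definite rise after a large acid pulse. In contrast to the two earlier examples, no cause is established.

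Next, starve both deletions and wild type for three hours at 30 °C. From each batch, run a 5 mM glucose pulse beside the mock and the 3.5-unit acid pulse. Accept a mutant as background only when its glucose response is normal, and then return to the pulse series with that control included. Report the mock-corrected difference from wild type as provisional, and the mutant's own rise as unexplained.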